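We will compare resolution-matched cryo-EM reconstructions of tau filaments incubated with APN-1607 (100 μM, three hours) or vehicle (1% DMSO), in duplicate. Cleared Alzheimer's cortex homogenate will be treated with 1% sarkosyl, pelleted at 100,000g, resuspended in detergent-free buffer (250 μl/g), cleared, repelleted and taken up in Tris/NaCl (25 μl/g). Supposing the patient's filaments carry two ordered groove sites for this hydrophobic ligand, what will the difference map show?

Subtracting the vehicle map from the ligand map, after alignment, scaling and filtering to the same resolution, should cancel the tau core and any cofactors common to both. Paired helical and straight filaments will be compared separately.

Because the ligand is hydrophobic, we considered whether leftover sarkosyl could hold it in micelles and keep it from the grooves. That would require detergent near its critical micelle concentration, roughly 0.4%. If the first pellet retains roughly 10–25 μl of liquid per gram of tissue, resuspension in 250 μl lowers sarkosyl from 1% to about 0.1% or less. Repelleting and taking up in fresh buffer should lower it severalfold again, well below the level at which micelles form. The remaining traces are unlikely to exclude a high-affinity ligand supplied at 100 μM, far above its nanomolar binding range, and three hours should be ample to reach exposed grooves. The preparation therefore needs no change.

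The shape of the signal follows from the filament's geometry. Tau molecules stack about 4.7 Å apart, whereas APN-1607 is roughly 2 nm long, so a molecule lying along a groove spans several rungs. Helical averaging will superimpose ligands in different registers, locating each site well while blurring the atomic pose. We will accept peaks that stand clearly above the noise, adjoin the protein surface and recur in both duplicates, using the difference between the two vehicle maps to gauge background.

We expect the difference map to be largely flat over the protein, with two positive densities on each protofilament where the grooves are accessible. These will appear as compact spots in cross-section and as elongated streaks along the filament axis, marking the two APN-1607 binding sites.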